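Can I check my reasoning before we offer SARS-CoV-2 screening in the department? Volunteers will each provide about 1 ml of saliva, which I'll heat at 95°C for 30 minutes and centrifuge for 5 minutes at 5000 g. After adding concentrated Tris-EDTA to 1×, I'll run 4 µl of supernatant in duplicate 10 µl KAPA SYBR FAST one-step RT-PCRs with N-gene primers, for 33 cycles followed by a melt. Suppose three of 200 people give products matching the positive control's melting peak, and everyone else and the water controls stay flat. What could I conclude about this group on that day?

The first thing I'd weigh is that saliva makes up nearly 40% of your reaction, so it could inhibit the enzymes or degrade the RNA. However, your long heating step denatures much of the nuclease and inhibitory protein, and the spin removes debris. Heat fragments some RNA, but a short amplicon tolerates that, and roughly 0.4 mM EDTA in the reaction leaves most of the magnesium available. A delay of a few cycles is plausible and would lose weak positives. Hiding a strong shedder would take roughly a hundredfold to thousandfold loss, which is unlikely across the group, although an occasional specimen could fail unnoticed without an internal control.

Your input volume and 33-cycle cutoff also set a floor. If detection needs roughly 10 to 100 copies per reaction, that means a few thousand to a few tens of thousands per ml, and somewhat more with inhibition. People near peak shedding usually exceed that comfortably, whereas those very early or late in infection may not.

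False positives seem less likely. Primer dimers usually melt differently from the intended product, and flat water controls alongside 197 flat samples argue against general contamination. Isolated carryover would give the correct peak, so check that both duplicates agree and that the positives weren't next to a strong sample or the control.

You could reasonably conclude that three of the 200 volunteers, or 1.5%, very probably had SARS-CoV-2 RNA in their saliva that day, and that the others were unlikely to be shedding large amounts. Treat the three as presumptive positives and refer them for a diagnostic test on a fresh sample. The count may miss low-level infections, so a negative means "not detected that day". Spiking a few negative salivas with inactivated virus before heating would let you attach a detection limit to that statement.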